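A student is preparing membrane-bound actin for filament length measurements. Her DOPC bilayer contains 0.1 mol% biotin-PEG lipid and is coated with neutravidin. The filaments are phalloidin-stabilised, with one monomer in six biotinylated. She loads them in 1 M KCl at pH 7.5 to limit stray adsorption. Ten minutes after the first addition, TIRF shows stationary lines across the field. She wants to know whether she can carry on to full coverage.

Each line in the image results from two events: a filament approaches the surface, and its biotins enter binding pockets. A rough model is therefore

dθ/dt = k c (1 − θ) exp(−U/kBT),

where θ is the fraction of saturating coverage, c is the actin concentration, k describes capture without electrostatics, U is the electrostatic energy of approach and kBT is the thermal energy. Tight biotin binding justifies omitting detachment, but does nothing to speed the approach.

Salt acts through U. The screening length is about 0.3/√I nm for molar ionic strength I, giving 1.4 nm at 50 mM and 0.3 nm at 1 M. High salt thus pushes U towards zero.

Actin is negative, so with positive avidin U is negative and assists capture. Removing that assistance can leave a nearly empty membrane, which is why avidin needs about 50 mM KCl. With acidic native streptavidin U is positive, and screening helps.

Her linker is neutravidin, with a pI near 6.3. It is only weakly negative at pH 7.5, so there is no attraction for salt to remove. Her stationary lines agree, and she should continue at 1 M.

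1. She adds 10–100 nM actin with a cut tip, since raising c much further encourages tangles.
2. She allows ten minutes per addition until θ plateaus, usually after two to five additions.
3. She rinses with five to ten chamber volumes at 1 M KCl.
4. She checks in TIRF and widefield that filaments lie flat, then confirms that they stay in her imaging buffer.
5. She runs the usual biotin-blocked control, because coverage does not reveal what holds a filament.

The model gives only the direction of the salt effect, and the supporting observations are mostly qualitative. Her own plateau tells her when to stop.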